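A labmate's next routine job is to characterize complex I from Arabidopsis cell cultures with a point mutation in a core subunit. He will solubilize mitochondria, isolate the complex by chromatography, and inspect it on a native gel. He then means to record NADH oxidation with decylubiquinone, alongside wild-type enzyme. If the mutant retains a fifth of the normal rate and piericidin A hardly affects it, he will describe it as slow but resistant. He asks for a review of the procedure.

The proposed description does not follow from an NADH assay alone. Plant mitochondria contain alternative NADH dehydrogenases of the NDH2 type, which reduce quinone and are largely insensitive to piericidin. In detergent-purified complex I from the yeast Yarrowia lipolytica, NDH2 can persist through chromatography, even in samples that look homogeneous on native gels, and make an inactive mutant appear active and resistant. For Arabidopsis and his protocol, he should treat such carryover as possible until checked.

The most useful addition is a second donor, deamino-NADH. Complex I oxidizes it, whereas NDH2 uses it poorly, and in Yarrowia preparations it largely removes the false rate.

1. Set up eight conditions, comprising mutant and wild type, each with 200 µM NADH or 200 µM deamino-NADH, and each with and without 1 µM piericidin A.
2. Take the Yarrowia conditions as a starting point. These are 0.5 µg/mL enzyme at 32 °C in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS and 200 µM decylubiquinone.
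3. Record absorbance at 340 nm minus 380 nm, and convert the slopes with ε = 4.81 mM⁻¹ cm⁻¹.
4. Use inhibited wild type with deamino-NADH as the reference, since a small background is expected.
5. Compare the donors. An insensitive rate found only with NADH points to NDH2. One that stays above the reference with deamino-NADH needs investigating as true resistance or a flavin-site side reaction.

He can also separate 20 µg of enzyme by 10–20% SDS-PAGE and have extra bands near 60 kDa identified by mass spectrometry, though finding no band would not exclude NDH2 activity.

He should run the eight conditions before writing his description. If carryover explains the rate, he will see it fall to about the reference level with deamino-NADH, and he should then report that the mutant has no detectable quinone reductase activity.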